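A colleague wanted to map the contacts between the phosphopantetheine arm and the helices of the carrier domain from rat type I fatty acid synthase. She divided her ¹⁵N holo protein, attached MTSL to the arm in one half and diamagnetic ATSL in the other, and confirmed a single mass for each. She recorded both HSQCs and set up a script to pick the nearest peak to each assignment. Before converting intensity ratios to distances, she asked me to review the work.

The reference needs attention first. On a flexible arm, the small difference between ATSL and MTSL can restrict motion and produce two long-lived states, probably docked on the surface. They weigh the same, so her mass check cannot exclude them. If a peak splits, her script will pick only one component, roughly doubling the intensity ratio and making the distance too long. The amides with the strongest enhancements can be among those affected.

I recommend that she finish every measurement on the MTSL sample, including amide proton R₂, and then reduce that very sample. This takes fivefold excess ascorbic acid from a 200 mM stock for two hours at 25 °C. She must avoid DTT and TCEP, which cleave off the label. Once the pH is checked and the recovered peaks are steady, she should repeat the experiments and subtract the reduced rates from the paramagnetic ones.

Evidence for this behaviour is limited to one protein. She can check hers by overlaying each reference on the holo spectrum, counting peaks and rejecting any reference with doubling.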